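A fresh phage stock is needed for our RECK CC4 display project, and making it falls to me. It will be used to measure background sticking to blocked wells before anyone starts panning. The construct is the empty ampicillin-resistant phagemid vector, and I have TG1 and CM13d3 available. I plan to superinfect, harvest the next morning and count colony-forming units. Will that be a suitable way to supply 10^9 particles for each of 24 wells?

CC4 and CM13d3 together bring one problem to mind: randomized CC4 libraries lose several logs of titer when made by superinfecting F-positive cells, and they need to be electroporated into helper-carrying DH5alpha. My construct is the empty vector, though, and it gives good titers by superinfection. I can use the ordinary procedure.

1. I will streak TG1 carrying the vector on ampicillin and start an overnight culture from a single colony.
2. I will dilute it into about 20 mL of fresh medium with ampicillin and grow it at 37°C to an OD600 near 0.5, so that the cells have F pili for the helper to use.
3. I will add CM13d3 at the supplier's recommended ratio and allow about an hour at 37°C for infection and expression of resistance.
4. I will grow the culture overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin, selecting for both vector and helper.
5. In the morning, I will pellet the bacteria, move the supernatant to a clean tube and spin it again.
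6. I will make tenfold dilutions, mix measured volumes with mid-log TG1, allow 30 minutes for infection and plate on ampicillin. Cells alone and supernatant alone will go on control plates.
7. The following day, I will divide the colony count by the volume of original supernatant represented on a countable plate to get the titer.

The 24 wells require 2.4 × 10^10 colony-forming units in total. At roughly 10^10 to 10^11 per mL, that takes no more than a few milliliters, so one flask is ample. I will buffer and block the supernatant, adjust the volume using my measured titer, and load 10^9 colony-forming units into each well.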